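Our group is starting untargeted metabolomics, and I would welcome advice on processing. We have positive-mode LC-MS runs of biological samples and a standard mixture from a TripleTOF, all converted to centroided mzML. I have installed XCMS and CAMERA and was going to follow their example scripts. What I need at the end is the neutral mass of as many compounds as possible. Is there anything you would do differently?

Yes, turn off centWave's prefilter from the outset. The default, `c(3, 100)`, is an absolute intensity requirement that most adducts and fragments can miss in files like yours. The protonated ions mostly remain, so nothing seems wrong, yet CAMERA needs a second related ion to deduce each mass.

Use `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`, with widths appropriate to your separation. Allow for extra features and computing time.

Build a checklist of co-eluting companions from your standards' raw spectra, spanning early to late and faint to intense compounds. Choose the strictest prefilter and `snthresh` that leave this checklist intact. Group with `groupFWHM`, and add `groupCorr` only at a cutoff that keeps known partners together, since their shapes can differ. Then count correct masses, trace failures to detection, grouping or adduct rules, and save unassigned features as possible [M+H]+.

Experience behind this advice is limited to a little TripleTOF data, so run your mixture both with and without the prefilter before committing.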